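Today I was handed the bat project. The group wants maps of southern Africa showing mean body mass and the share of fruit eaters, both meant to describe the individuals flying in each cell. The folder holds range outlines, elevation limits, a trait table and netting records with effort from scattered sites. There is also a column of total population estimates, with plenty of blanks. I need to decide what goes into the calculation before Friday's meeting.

A rushed map would let the wrong bats dominate. If I divided each population by its range area and used that as a weight, a species packed into a few enormous roosts would swamp cells where it is hardly ever seen.

What would I lose by leaving abundance out? My mean would be biased only insofar as locally common bats differ in the trait from rare ones. If they barely differ, I would be accepting a large error to fix a small one.

So I will trim the ranges by elevation, list the S species per cell, and give each a weight of 1/S, blanks included. Mean log mass is then Σlog(mass)/S, and the fruit-eating share is the number of fruit-eating species over S.

I cannot assume that an approach supported by winter birds transfers to bats. Within netting sites, I will check whether log abundance relates to mass or diet. I will also regress both candidate maps on effort-corrected, capture-weighted values from held-out sites, using identical species. Population weights get used only for a metric whose validation they improve, judged by R² and slope.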